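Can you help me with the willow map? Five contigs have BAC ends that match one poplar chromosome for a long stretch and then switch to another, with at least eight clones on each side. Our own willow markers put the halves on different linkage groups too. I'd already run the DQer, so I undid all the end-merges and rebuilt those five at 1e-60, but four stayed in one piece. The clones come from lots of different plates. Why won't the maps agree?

The contigs are almost certainly false joins. A real rearrangement between willow and poplar would not put the halves on different willow linkage groups. Joins with strong band sharing form in the initial build and often survive both a rebuild at 1e-60 and the DQer, which only retries at stricter cutoffs.

My best bet is one or two bridging clones in each, either mixed wells or chimeric BACs. Their fingerprints match both regions strongly, and they may produce too few Qs to trigger the DQer. Having clones from many plates doesn't exclude this, because one bad well is enough. Alternatively, a shared repeat or duplication is joining the halves.

Look at each point where the poplar hits switch. A bad bridge shows as coverage narrowing to one or two clones, often with unusually high band counts. Remove those in a copy of the project and rebuild at your usual cutoff. Two clean pieces that agree with the markers confirm it. A repeat instead gives a deep pile sharing the same bands, in which case remove the pile and split there.

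If you need a suspect clone, streak it and fingerprint several colonies. A mixed well gives different patterns, whereas a chimera keeps the combined one.

If no culprit emerges, split by hand using the markers and poplar hits, leaving ambiguous clones as singletons. Check that the fifth contig broke at its switch point, and exclude the bridges before redoing your end-merges, or the joins may return.

Other contigs may hide similar joins, so check those still at about 20% Qs or more first. That warning sign isn't reliable in every map, so compare a few low-Q contigs and split only on anchor evidence.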